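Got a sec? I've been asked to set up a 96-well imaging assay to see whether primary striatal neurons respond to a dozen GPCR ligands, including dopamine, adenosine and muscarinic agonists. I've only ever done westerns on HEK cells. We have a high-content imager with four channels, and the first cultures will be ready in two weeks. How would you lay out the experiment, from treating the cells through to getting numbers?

I'd fix the cells and stain for phospho-CREB (Ser133). It responds to both cAMP and calcium, and its nuclear signal is easy to measure. Use your four channels for DAPI, phospho-CREB, NeuN and DARPP-32 to identify medium spiny neurons, swapping in Ctip2 if DARPP-32 is weak in young cultures.

Plate about 20,000 to 30,000 cells per well on poly-D-lysine in black, clear-bottomed plates, fill the outer wells with PBS and assay at 10 to 14 days in vitro. While waiting, practise staining and imaging on forskolin-treated HEK cells. Spend your first neuronal plate on antibody dilutions and a 5, 15 and 30 minute time course.

For the screen, add 1 µM TTX an hour beforehand to reduce network activity. Add ligands as warm 5x stocks, because a medium change itself activates CREB. Start with 10 µM for 15 minutes in four scattered wells each, leaving twelve wells for vehicle, 10 µM forskolin and no-primary controls. Make dopamine fresh with ascorbate, and match the vehicle. Gi-coupled responses, such as D2, A1 and M4, may be invisible at baseline, so run a second plate looking for suppression of a submaximal forskolin response, around 1 µM.

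Fix in 4% formaldehyde for 15 minutes, permeabilise with 0.1% Triton, block, and incubate with primaries overnight at 4°C and secondaries for an hour. Pipette gently, as neurons lift easily. Image about nine fields per well at 20x, with fixed exposures that don't saturate the forskolin wells.

In CellProfiler or the imager's software, segment nuclei, keep the neurons and measure background-subtracted nuclear phospho-CREB. Report the percentage above the vehicle's 95th percentile as well as mean intensity, since D1 and A2A agonists each activate only a subset. Repeat in at least three independent cultures, which are your n, then confirm hits with dose-response curves and antagonists.

If phospho-CREB background is high, try phospho-ERK. For muscarinic Gq responses, live Fluo-4 calcium imaging is more direct, if your imager can record during additions.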